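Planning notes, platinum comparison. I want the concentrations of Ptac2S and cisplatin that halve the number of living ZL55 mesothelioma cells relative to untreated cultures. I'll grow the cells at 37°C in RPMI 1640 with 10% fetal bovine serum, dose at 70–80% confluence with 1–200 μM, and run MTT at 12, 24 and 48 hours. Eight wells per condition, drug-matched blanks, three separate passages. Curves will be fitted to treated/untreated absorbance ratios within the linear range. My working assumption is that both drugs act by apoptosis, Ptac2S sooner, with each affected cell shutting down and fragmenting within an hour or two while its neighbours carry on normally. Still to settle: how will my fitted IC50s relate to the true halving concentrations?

I start from what MTT was built for, which is cultured mammalian cells whose individual reducing activity is similar enough for total formazan to stand in for cell number. It relies on survivors behaving like controls and on dead cells contributing little. Do these treated ZL55 cultures have those properties?

My first worry is that Ptac2S could suppress mitochondrial or other reducing activity in cells that remain alive, making it look more potent. For a twofold error in IC50 on a curve of ordinary slope, I would need survivors to lose roughly a quarter or more of their signal. But under the working assumption, each cell either carries on normally or shuts down and fragments. Mitochondrial failure is then part of dying, and the lost signal corresponds to a lost cell. The opposite bias, from cisplatin leaving enlarged, arrested cells that each make extra formazan, also requires a lasting population of altered survivors, which that assumption excludes.

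Then I wonder about cells caught in the act of dying, either looking intact after they stop reducing MTT or contributing some signal as fragments. That interval lasts only an hour or two, against exposures of 12 to 48 hours. If half the cells die fairly evenly over 12 hours, roughly 4–8% of the starting population is in transition at the reading, and only some of those are misclassified. A burst of Ptac2S killing near that time would matter more, but the effect should fade at later readings. The blanks cover direct dye reduction, and staying within the linear range covers saturation in these fairly dense cultures.

On the stated assumption, I expect the fitted IC50s to approximate the true halving concentrations for both drugs, with the loosest agreement at 12 hours. Ptac2S's earlier action should appear as a real early potency advantage. I would report the concentration giving a treated/untreated ratio of 0.5 at each time, and write "greater than 200 μM" wherever the curve never gets there, as may happen with cisplatin at 12 hours.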